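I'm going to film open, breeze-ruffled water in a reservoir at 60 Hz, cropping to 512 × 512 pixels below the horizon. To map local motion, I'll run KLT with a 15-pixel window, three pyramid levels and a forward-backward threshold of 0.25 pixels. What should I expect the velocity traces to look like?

You are identifying each point by a tiny excerpt of a repetitive, shifting texture. The less an excerpt contains, the more places it can fit, which probably explains why trackers sometimes land far from the true position.

Your 15 pixels may hold just one crest, with similar crests all around. Even the default 31 can jump on water. Expect isolated spikes in the unfiltered traces, exaggerating the variance and passing for local gusts. Your threshold may then reject most trajectories, leaving a sparse map biased towards quiet motion.

Go the other way on size. Start at 129 × 129 with one level, and loosen the threshold to about 8 pixels. You will sacrifice speed and fine detail, but the traces should have fewer spikes, though I can't say how many fewer. Overlay tracks from a short clip, and step down to 65 only if that brings no additional jumps.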